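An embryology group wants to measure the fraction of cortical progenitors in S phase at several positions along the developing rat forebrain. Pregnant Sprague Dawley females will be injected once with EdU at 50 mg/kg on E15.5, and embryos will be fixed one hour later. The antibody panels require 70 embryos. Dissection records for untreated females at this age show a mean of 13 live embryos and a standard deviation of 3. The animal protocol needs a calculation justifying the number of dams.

The number of embryos found at dissection reflects how many implanted, how many survived naturally, and how many were lost to treatment. The calculation follows from those contributions.

1. Write the expected yield per dam as m = L × r. The untreated mean L already includes implantation and natural loss, while r is the fraction retained after treatment. Here L is 13, recorded at the same age as the planned collection.

2. Decide whether r should differ from one. EdU can injure cells over the divisions that follow its incorporation. When rats receive more than about 25 mg/kg and carry to term, litters can therefore be smaller, and lowering the dose to 10 to 25 mg/kg comes before adding dams. These embryos are fixed after one hour, which leaves no time for that delayed damage to reduce their number. Thus r can be taken as one, and m is 13 at the planned dose.

3. Add the litters together. Means and variances both add across independent pregnancies, so n dams give an expected total of 13n and a variance of 9n. The standard deviation of the total is 3√n.

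4. Allow for chance. Under a normal approximation, the total exceeds its mean minus 1.645 standard deviations about 95% of the time. The requirement is therefore 13n − 1.645 × 3 × √n ≥ 70.

5. Find the smallest whole number that works. Six dams give 78 − 12.1, or about 66 embryos, which falls short. Seven give 91 − 13.1, or about 78, which meets the target.

The protocol should request seven confirmed pregnant dams and retain the 50 mg/kg pulse. The untreated dissection records are the right basis for this experiment, and no allowance for EdU-related litter loss is needed.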